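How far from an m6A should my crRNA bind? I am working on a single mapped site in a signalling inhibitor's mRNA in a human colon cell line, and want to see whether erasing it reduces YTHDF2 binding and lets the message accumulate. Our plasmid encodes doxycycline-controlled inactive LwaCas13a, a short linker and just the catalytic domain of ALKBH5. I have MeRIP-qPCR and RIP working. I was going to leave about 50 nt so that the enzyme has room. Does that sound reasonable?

Leave no gap at all. For that plasmid, the modified A should be one of the bases your spacer pairs with. Giving the enzyme room is an understandable idea, as ALKBH5 likes single-stranded RNA and the full-length protein on dCas13b is reported to work at long range. Your editor behaves differently, and guides as little as 3 nt to the side can be inactive. The trimmed enzyme may grip surrounding RNA too weakly to work at a distance, though that explanation is unproven.

To design the crRNA, count the A as zero, copy the transcript from −14 through +13, confirm that those 28 nt are unique, and reverse-complement them. Centring is only a starting guess, so compare two or three windows that all contain the A and use the best. Your 50-nt design makes a useful presumed negative. Do run it, since the cutoff has been examined closely at just one site. If you ever swap the Cas13, linker or enzyme, tile covering and flanking guides again.

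Make sure the editor is cytoplasmic, as you are studying YTHDF2-driven decay, and give it roughly 24 hours in doxycycline.

Score editing with SELECT, a single-site elongation and ligation qPCR. Your MeRIP assay blends nearby marks and can make a partial edit, which is what you should expect, look negligible. For each sample, take the target Ct minus the Ct for an unmethylated spot on the same message. The doxycycline value minus the untreated value is ΔΔCt, and 2^(−ΔΔCt) rises as methylation falls. Test any close m6A individually.

Finally, run a non-targeting crRNA, and repeat your winning crRNA with the catalytically dead H204A fusion. Simply parking Cas13 there can keep YTHDF2 off. Demethylation explains only the additional fall in RIP-over-input that you get with the active enzyme.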